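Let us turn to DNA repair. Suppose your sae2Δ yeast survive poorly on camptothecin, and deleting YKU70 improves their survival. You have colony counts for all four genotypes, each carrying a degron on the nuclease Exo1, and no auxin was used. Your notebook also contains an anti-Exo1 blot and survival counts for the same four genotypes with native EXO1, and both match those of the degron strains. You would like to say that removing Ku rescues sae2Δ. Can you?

Data like these arise because laboratories build a degron strain for one purpose and then make their later mutants in it. That history causes trouble when the tag lowers the protein before anyone induces degradation. The wild type may look fine while a mutant responds strongly, and the tag's effect then gets credited to another gene. You would think of that here because Ku restricts the access of Exo1 to DNA ends.

Now look at what the notebook tells you. An antibody that sees both forms of Exo1 finds equal amounts. More importantly, the mutants themselves survive equally well with either allele. This tag is harmless for your question, as many tags are.

So you do ordinary genetics. For each culture, divide the colony count on drug by the count without drug, correcting for dilution. Subtract the surviving fraction of sae2Δ from that of the double mutant, and get your error bars from independent cultures. Show the wild type and yku70Δ alongside. If the increase is clear, you can say that removing Ku suppresses the sensitivity.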